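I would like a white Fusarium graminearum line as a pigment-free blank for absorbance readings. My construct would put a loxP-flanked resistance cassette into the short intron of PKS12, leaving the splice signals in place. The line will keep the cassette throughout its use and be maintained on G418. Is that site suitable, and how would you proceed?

Yes, use the intron. That position causes trouble when you excise the cassette and want the gene working again. The remaining loxP scar can substantially impair a Fusarium gene, although results differ between labs, so reversible designs call for an upstream site and a recovery check.

Your line keeps its cassette, and the full cassette switches PKS12 off from the intron. Nothing you need depends on recovery. Transform with the existing construct, select on 30 mg/L G418, confirm integration and colour loss, single-spore purify twice, and use the white line as your blank.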